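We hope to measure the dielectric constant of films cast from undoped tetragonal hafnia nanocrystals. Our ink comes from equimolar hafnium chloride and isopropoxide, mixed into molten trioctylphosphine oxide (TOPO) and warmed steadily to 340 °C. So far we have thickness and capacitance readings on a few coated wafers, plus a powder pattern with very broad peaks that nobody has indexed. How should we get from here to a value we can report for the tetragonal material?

The natural first move is to convert capacitance and thickness into permittivity, but you would probably be describing the wrong phase. Warming that mixture steadily produces monoclinic rods. Index your existing pattern, and plan on a fresh ink.

Combine 2 mmol of each dry precursor in a glovebox. Separately, heat 10 g of degassed TOPO to 340 °C under argon, and only then drop in the whole mixture, with strong stirring and an argon counterflow. Use a hood and shield against the sudden flammable, corrosive fumes. This seems to bypass the cooler stage where rods nucleate, and it yields tetragonal dots. Solvent at 390 °C also works and gives somewhat finer dots. Start with two hours at temperature, then wash with acetone at about 80 °C.

Confirm the phase by diffraction before coating, bearing in mind that cubic hafnia looks very similar at this size. Whether the phase survives film processing is untested, so repeat the diffraction after ligand removal and every anneal. Only then calculate permittivity, reporting it as an effective value that includes pores and residual organics.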